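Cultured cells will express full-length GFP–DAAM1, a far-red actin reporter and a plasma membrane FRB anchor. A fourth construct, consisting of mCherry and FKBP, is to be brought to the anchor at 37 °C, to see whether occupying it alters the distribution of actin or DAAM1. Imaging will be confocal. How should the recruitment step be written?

Any protocol that sends a protein somewhere depends on its being able to go. An NADPH sensor with a long linker, for instance, fails to accumulate in mitochondria despite a suitable targeting peptide, for unknown reasons. FKBP-tagged DAAM1 also stalls, apparently held by actin, and needs latrunculin to free it.

That obstacle requires cargo attached to the cytoskeleton. Here FKBP is joined only to soluble mCherry, and DAAM1 is a bystander. Free FKBP reaches the membrane within about four minutes, so ordinary recruitment will do.

1. Record a baseline in all channels.
2. Add 1 µM rapamycin alone.
3. Image every minute, following membrane-to-cytoplasm ratios for mCherry, actin and DAAM1.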